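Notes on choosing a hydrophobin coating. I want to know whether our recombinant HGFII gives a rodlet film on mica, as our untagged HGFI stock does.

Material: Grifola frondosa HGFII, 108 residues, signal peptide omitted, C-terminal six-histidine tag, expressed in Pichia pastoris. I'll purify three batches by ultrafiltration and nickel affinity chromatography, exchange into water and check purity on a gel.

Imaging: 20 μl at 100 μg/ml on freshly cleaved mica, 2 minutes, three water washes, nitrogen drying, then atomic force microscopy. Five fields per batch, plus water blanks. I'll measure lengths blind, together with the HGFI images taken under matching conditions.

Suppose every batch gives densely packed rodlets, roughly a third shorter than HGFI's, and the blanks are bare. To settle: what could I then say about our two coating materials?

Atomic force microscopy responds to surface height, so the first question is whether something besides HGFII could leave rod-shaped relief. Salts, residual imidazole or Pichia material might deposit on mica, and water blanks would not reveal contaminants carried in with the protein. However, after affinity purification, exchange into water and three washes, these would have to form a dense, regular layer in all three batches. That is unlikely. Without rodlet assembly, the expected image would show bare mica, globules or a featureless film.

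The histidine tag could alter assembly, since six added residues are appreciable on a small protein, and it could plausibly account for some or all of the length difference. That would matter for a claim about the native hydrophobins. Here the comparison is between two coating materials, and the tag is part of one of them, so even a large tag effect leaves the answer intact.

Tip broadening adds roughly the same few to ten or so nanometres to each rodlet. With matched imaging, it would tend to understate the proportional difference slightly and would not create it.

The result would show that tagged, Pichia-expressed HGFII reproducibly forms a dense rodlet film on mica, with rodlets roughly a third shorter than those of the untagged HGFI stock under this deposition protocol. Both therefore qualify as rodlet-forming coatings. The difference should be attributed to the preparations as made, and choosing between them would depend on the wetting and durability the application needs.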